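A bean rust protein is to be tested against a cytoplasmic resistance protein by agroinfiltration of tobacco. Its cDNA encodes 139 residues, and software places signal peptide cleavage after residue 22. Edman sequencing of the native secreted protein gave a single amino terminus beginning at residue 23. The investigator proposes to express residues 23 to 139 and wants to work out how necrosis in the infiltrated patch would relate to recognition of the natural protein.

Build the proposed construct by adding a start codon before coding nucleotide 67 and continuing through the native stop.

This design follows from how the response arises. The fungus makes a precursor and removes its first k residues during secretion. The plant receptor therefore encounters a protein beginning at residue k + 1. Expressing that portion without a signal peptide places it in the receptor's compartment. Since k residues occupy 3k nucleotides, the retained sequence begins at 3k + 1, which is 67 when k is 22.

Usually k is only an estimate. An overestimate removes part of the mature protein and can erase recognition, so long or conflicting predictions call for staggered deletions beside the full-length form. Here, sequencing of the native protein has measured k. The construct loses no mature residues, and there is no uncertain boundary to bracket.

Infiltrate it with and without the resistance gene, beside an established recognised pair. Repeatable necrosis requiring the resistance gene supports recognition. A blank patch remains inconclusive for other reasons, such as poor expression.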